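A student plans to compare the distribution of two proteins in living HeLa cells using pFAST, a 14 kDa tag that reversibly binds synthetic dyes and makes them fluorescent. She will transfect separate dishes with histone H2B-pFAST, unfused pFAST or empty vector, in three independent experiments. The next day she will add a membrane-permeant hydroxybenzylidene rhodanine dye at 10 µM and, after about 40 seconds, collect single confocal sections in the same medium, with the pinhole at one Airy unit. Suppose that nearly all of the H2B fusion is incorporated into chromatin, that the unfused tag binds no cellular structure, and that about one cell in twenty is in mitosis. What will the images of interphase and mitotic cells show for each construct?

My first question is whether enough dye arrives in time. A millilitre at 10 µM holds 10 nmol, whereas a few hundred thousand cells of roughly 2 pL, expressing perhaps 10 µM tag, hold about 5 pmol of binding sites. Dye is therefore in roughly thousandfold excess, and well above pFAST's submicromolar dissociation constant. These small dyes enter cells within seconds to tens of seconds and bind rapidly, with no chromophore maturation needed. If labelling is still rising at 40 seconds, I lose some brightness but keep the pattern. Free dye barely fluoresces, so it can stay in the medium.

Could the dye damage the cells? To mislead me, it would have to cause rounding or chromatin condensation within minutes. Ten micromolar is an ordinary, well-tolerated labelling concentration, and apoptotic changes generally take hours, so I can dismiss that.

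I expect H2B-pFAST to give bright interphase nuclei with dark cytoplasm. A section roughly a micrometre thick will show textured chromatin, with dim nucleoli and brighter patches around them and at the nuclear rim. In the roughly one in twenty expressing cells that are mitotic, I expect bright condensed chromosomes, including metaphase plates and separating anaphase sets. Unfused pFAST, well below the roughly 40 kDa range where nuclear pores become restrictive, will fill both cytoplasm and nucleus fairly evenly, with vesicles and often nucleoli dimmer. In mitosis it will fill the rounded cell, with chromosomes unhighlighted or slightly darker. Empty-vector and untransfected cells will show only faint background at either stage.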